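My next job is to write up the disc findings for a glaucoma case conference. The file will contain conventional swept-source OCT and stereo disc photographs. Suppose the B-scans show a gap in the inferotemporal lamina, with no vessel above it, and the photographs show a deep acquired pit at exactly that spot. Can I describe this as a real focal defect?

I would hesitate if the dark gap were my only evidence. In glaucoma, conventional OCT can miss light returning from beside the lamina and imitate a disinsertion, which is why an isolated peripheral gap needs polarization-independent imaging before I accept it.

Here, though, the stereo photographs show the excavation at the same site. The tissue loss is visible without OCT, so an OCT detection artifact cannot account for it. I need no additional scan. I'll present the two images together and report a focal laminar defect corresponding to an acquired optic disc pit.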